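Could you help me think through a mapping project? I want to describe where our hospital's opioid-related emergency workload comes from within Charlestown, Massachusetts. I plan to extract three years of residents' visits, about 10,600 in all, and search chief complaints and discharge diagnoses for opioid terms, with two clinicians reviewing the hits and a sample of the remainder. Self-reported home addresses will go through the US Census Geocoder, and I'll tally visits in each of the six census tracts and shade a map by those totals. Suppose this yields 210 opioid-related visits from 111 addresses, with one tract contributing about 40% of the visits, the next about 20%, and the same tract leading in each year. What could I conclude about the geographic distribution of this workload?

You could conclude that your hospital's opioid-related workload from Charlestown is consistently concentrated in one tract. It supplies about 84 visits, twice the next tract's 42, and together they account for roughly 60% of the total.

With 210 visits from 111 addresses, some people or buildings clearly contribute repeatedly. That would matter if you were estimating residents' individual risk, as would differences in tract population. For workload, however, every visit takes staff time and belongs in the count. The same tract leading in all three years also argues against a brief cluster. Shade the map by totals as planned, and label it as visits to your hospital by tract of residence.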